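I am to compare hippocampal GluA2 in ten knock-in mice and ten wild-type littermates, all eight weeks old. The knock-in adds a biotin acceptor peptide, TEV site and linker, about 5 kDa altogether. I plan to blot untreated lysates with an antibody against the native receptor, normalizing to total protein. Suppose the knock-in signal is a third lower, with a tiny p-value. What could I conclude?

My groups differ in the very molecule being detected. Whenever that is so, a weaker reading can mean either less material or material that registers poorly, and statistics cannot separate the two.

This tag does smear GluA2's band and can make a normal amount look significantly reduced. Nobody knows why. I could therefore claim only reduced blot signal, with abundance unresolved.

To go further, I need the tag removed. I'll make lysates without SDS, heating or cysteine-alkylating inhibitors, then incubate half of each with TEV and half without, for both genotypes. Once cleavage is complete, I'll denature and run all four conditions together. If the knock-in to wild-type ratio rises to about one after cleavage, the deficit was an artifact. If it stays low, a real reduction is likely. The cleaved ratio is my abundance estimate.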